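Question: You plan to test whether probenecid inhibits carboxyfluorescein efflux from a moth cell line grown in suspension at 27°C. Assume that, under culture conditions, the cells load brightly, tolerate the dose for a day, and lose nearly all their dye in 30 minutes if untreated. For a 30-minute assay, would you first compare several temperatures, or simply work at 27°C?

Model answer: Drug toxicity is no obstacle, since the dose is tolerated for far longer than the assay lasts.

Working at 27°C does carry a growth condition into an activity measurement. That can conceal inhibition when uninhibited cells change too little to be distinguished from blocked ones. This is probably why Trypanosoma cruzi epimastigotes, also grown at 27°C, are better assayed at 37°C with a cooler arm alongside.

Such concealment requires controls that remain bright, however, and these cells almost empty themselves in the allotted time. Substantial inhibition would therefore be obvious. I would simply work at 27°C, keep probenecid or vehicle present through loading and efflux, and compare their fluorescence after 30 minutes.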